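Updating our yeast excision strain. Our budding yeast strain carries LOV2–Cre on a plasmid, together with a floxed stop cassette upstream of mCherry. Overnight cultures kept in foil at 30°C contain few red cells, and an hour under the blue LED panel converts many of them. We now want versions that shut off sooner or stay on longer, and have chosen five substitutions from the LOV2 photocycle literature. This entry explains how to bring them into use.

1. Assume all five may leak, because mutations that shift recovery in either direction often damage the switch.
2. Grow each beside the parent, lit and unlit, for equal times. Report dark conversion separately, since excision accumulates overnight.
3. Drop leaky or unresponsive variants, because they no longer work as switches.
4. Compare survivors with the parent under long and short dark gaps. Faster variants catch up as gaps shorten, but expect much smaller shifts than in isolated LOV2.

Findings vary between labs, so check every construct yourself.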